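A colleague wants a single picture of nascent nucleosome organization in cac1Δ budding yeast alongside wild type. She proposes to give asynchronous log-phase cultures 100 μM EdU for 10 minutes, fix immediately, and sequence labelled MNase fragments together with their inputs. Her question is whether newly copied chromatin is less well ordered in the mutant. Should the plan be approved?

Labelling both strains alike with EdU is standard, and its weakness appears in maturation time courses after G1 release, where cac1Δ may suffer checkpoint activation and a severely disrupted S phase. Those experiments need a prior comparison with and without label. Her cultures, however, are asynchronous and receive one brief pulse. Although not proven free of stress, 10 minutes at 100 μM gives a usable snapshot of nascent chromatin defects in this mutant, which is all she wants. Approve the plan as it stands.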